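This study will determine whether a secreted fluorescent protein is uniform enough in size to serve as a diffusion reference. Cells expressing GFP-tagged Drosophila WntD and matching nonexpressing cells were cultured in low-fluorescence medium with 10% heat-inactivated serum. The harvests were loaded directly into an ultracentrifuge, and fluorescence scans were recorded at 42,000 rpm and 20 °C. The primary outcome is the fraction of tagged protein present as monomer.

The natural first choice is to fit the existing scans and integrate the main peak, and we will do exactly that. Serum heating matters for lipidated Wnt3a, because treatment at 56 °C reduces its complex with afamin and leaves mostly large assemblies. Our protein is WntD, which lacks the lipid and stays monomeric regardless of afamin. We therefore need no cultures with unheated serum or added carrier.

We will fit a c(s) distribution to each harvest and standardize it using s20,w = s × (η/ηw) × (1 − v̄ρw)/(1 − v̄ρ). Here η and ρ are the measured viscosity and density, v̄ is partial specific volume, and w indicates water at 20 °C. We will subtract the nonexpressing control, since albumin-associated fluorescence near 4.2 S could overlap the tagged monomer.

After checking that the remaining main peak sediments as expected for a monomer, we will report its area divided by the total corrected area. Any faster material will be reported as a separate fraction, and the values will be accepted without adjustment for serum treatment.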